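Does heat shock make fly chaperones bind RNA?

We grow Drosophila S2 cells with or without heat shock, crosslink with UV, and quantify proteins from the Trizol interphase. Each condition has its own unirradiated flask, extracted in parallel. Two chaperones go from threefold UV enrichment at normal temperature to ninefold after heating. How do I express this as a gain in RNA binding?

Uncrosslinked protein is recovered more efficiently when crosslinked complexes share its tube. Your parallel controls cannot capture that effect, and heating might change its size, so these chaperones are still only UV-enriched candidates.

For each temperature, SILAC-label two populations, irradiate one, and mix equal amounts before extraction. Carryover now affects both alike. Purify the complexes by chloroform emulsification and precipitation with lithium chloride in isopropanol, since methanol also collects free protein.

From the irradiated (CL) and unirradiated (nCL) channels, compute bound over free as (CL − nCL)/(2 × nCL). Require a value above 3 before comparing bound signal between temperatures. This ratio describes your preparation and does not give occupancy inside cells.

Before saying that either chaperone binds, blot matched aliquots with and without RNase, taken ahead of protease digestion. Removing RNA should intensify the normal-sized band. Equal bands suggest mostly free protein and call for another in-cell assay.

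This approach rests largely on human cell work, so verify it with a known fly binder, a negative control, and unirradiated material.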